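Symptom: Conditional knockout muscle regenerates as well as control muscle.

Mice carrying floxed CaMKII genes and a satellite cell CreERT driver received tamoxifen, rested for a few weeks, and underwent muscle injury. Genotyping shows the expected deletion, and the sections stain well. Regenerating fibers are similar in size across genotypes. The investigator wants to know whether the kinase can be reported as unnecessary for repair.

Resting satellite cells can hold CaMKII protein for three months or more after gene deletion, so a longer rest is an unreliable remedy. Repeat the experiment with two injuries in every group. The first drives cell division, which should dilute the protein. Allow eight weeks of regeneration, then confirm loss by western blot of myoblasts from a separate injured cohort, alongside controls. Only then reinjure the same muscle, measuring fiber area 14 days afterward. Because this persistence rests on preliminary evidence, also check freshly isolated satellite cells from uninjured, tamoxifen-treated mice.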